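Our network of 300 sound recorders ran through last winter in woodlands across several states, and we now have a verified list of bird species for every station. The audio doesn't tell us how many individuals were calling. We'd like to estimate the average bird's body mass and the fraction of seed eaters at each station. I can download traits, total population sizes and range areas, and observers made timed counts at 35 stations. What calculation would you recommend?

Most people would begin by filling in the missing numbers with each species' population divided by its range area. That ratio describes an entire range, though, and may bear little resemblance to density in one wood. A widespread, numerous farmland bird recorded once could outweigh all the residents. Your lists, like range maps, establish only presence, and the better default is to weight all listed species alike. This is biased only to the extent that locally common species differ in their traits from scarce ones. For winter body mass, that difference is often negligible.

1. Assemble each station's winter list, keeping species whose population size is unknown. You need no range overlay or elevation trimming, since presence was recorded on the spot.
2. Assign each species its log mass, and code seed eaters as 1 and other birds as 0.
3. Add up each variable over the list and divide by the number of species. These are your two station estimates.
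4. Where observers counted, express the counts per hour. Station by station, test log abundance against log mass with a correlation, and against diet with analysis of variance. Look closely at flocking seed eaters, because if they are consistently more numerous, the list will understate their fraction.
5. Set aside well-separated counted stations. Their reference values are Σnt/Σn, with n the hourly count and t the trait. Regress the recorder estimates on these, noting R² and slope.
6. Repeat with population-based weights, restricting both versions to the same species. Accept those weights only for a measure they predict better.

Contrasts among stations will probably look smaller than they are, with the top values too low. This advice has been checked mainly for range maps on coarse grids, and microphones and observers miss different birds, so rely on your own validation. Wherever you have good counts, use them directly.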